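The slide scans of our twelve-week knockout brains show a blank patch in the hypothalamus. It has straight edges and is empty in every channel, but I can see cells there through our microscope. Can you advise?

This is almost certainly a scanning artefact, since straight edges and cells visible by microscope point to missing tiles.

1. Check the scan region on the preview image. Automatic tissue detection often skips dim areas near the third ventricle, so if the patch was excluded, draw the region manually and rescan.
2. If it was included, open the original file in the scanner's software. If the cells appear there, simply stitch or export it again.
3. If the raw tiles are blank, clean the coverslip and rescan with manual focus points on the tissue, avoiding the ventricle.

Try one slide first, keeping the original exposures, and use your own microscope if it still fails. Check the control scans before quantifying, because missing tiles can be counted as zero cells.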